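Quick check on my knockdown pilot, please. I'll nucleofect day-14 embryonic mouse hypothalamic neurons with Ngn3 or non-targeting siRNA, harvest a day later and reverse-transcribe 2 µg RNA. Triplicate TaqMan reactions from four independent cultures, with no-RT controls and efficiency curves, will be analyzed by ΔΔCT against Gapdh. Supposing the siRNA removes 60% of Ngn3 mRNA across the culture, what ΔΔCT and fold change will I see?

Nucleofection never reaches every neuron, which would normally dilute a knockdown in bulk RNA. But your 60% is already the culture-wide loss, so no further correction applies. That leaves 40% of the transcript, and with efficiencies near 100%, which your curves will check, Ngn3 should cross threshold log₂(1/0.4), or about 1.32, cycles later. Both arms undergo the same nucleofection, so its effect on Gapdh should cancel.

Taking knockdown minus control, expect a ΔΔCT of about +1.3 and a fold change of about 0.40, a 2.5-fold reduction. That comfortably exceeds typical triplicate scatter of roughly 0.2 cycles. Average the triplicates and run your statistics on ΔCT values, paired across the four cultures.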